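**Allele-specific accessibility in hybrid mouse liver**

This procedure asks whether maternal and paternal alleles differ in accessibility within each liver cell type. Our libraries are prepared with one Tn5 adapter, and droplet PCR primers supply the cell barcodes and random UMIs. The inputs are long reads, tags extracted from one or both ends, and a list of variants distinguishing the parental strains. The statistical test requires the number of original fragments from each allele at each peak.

Keep reads with the same UMI at both ends, and count alleles only after deduplicating by position.

1. **Expect most dual-barcode reads to match.** Strands probably fold back through their complementary adapters and copy their own tags. Rejecting these normal products could remove half the usable reads and weaken the test.
2. **Reverse-complement one tag and reconcile the cell barcodes.** Set aside irreconcilable pairs, because chimeras could place alleles in the wrong cell type.
3. **Call matches by edit distance.** Sequencing errors obscure true copies, so choose a cutoff between the two peaks that few UMI pairs shuffled within cells pass. Record the matched fraction, since evidence across platforms is limited.
4. **Retain unmatched and single-barcode reads too.** They also carry alleles. Restrict mutual UMI correction to matched reads, where the tags are copies.
5. **Collapse by cell and insertion coordinates.** Repeated priming could attach several UMIs to one fragment, inflating counts and significance.
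6. **Assign each informative fragment to a parent, then test totals by peak and cell type.** Each molecule now contributes once.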